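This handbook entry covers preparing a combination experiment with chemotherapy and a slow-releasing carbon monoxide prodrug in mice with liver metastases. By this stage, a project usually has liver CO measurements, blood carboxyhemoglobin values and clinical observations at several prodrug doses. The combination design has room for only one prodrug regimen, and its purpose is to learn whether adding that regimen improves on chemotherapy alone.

Untreated organs contain substantial CO, around 8–9 pmol/mg, and an effective prodrug dose may add too little to distinguish from normal variation. Choosing by liver CO can therefore carry an excessive dose into the combination.

1. Screen tolerability and carboxyhemoglobin in healthy mice. These set safety limits but cannot establish benefit.
2. Pilot the prodrug alone in the tumor model for two to four weeks, starting near six mice per group. Match every dose with CO-depleted product, because the carrier may have its own activity.
3. Compare schedules concurrently at equal weekly totals, to separate timing from amount.
4. Fit weekly imaging to log(signal) = a + b×day + c×treatment + d×day×treatment. Use generalized estimating equations clustered by mouse, because repeated images are correlated.
5. Take forward the lowest tolerated dose giving a prespecified, useful slowing with d's 95% interval below zero, even if liver CO is unchanged. Confirm by histology, since imaging is indirect.
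6. Recheck tolerability with chemotherapy, because toxicities can add.
7. Report liver CO descriptively unless you have shown that it follows response. Evidence across compounds remains sparse.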